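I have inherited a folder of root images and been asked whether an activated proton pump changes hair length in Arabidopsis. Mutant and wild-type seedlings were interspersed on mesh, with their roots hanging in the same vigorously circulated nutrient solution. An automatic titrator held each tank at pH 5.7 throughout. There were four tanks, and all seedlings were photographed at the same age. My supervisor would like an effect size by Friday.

My first question is whether the mutant could have given itself a different environment. On agar with just 0.5 g/L MES, it could. Acid from an activated pump accumulates around the root and shortens its hairs, sometimes enough to flip the comparison. If these were plate images, I would ask for a parallel sowing on 10 mM MES.

These roots, though, shared a well-mixed solution, and the titrator neutralised acid as it was released. The mutant had no separate patch of medium to acidify. I can use the images as they are.

I will hide the labels, choose the same mature region on each root and trace several hundred hairs per genotype. Then I will reduce each seedling to its mean and calculate mutant minus wild type within each tank. The average of those four differences, with a confidence interval, is Friday's effect size. Whichever way it points, I will describe it as the genotype difference in solution culture at pH 5.7.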